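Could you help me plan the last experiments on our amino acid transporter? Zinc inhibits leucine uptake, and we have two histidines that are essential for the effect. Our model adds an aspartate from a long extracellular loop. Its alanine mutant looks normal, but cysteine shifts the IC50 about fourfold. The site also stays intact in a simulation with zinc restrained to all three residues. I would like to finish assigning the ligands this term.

First, reopen the choice of third ligand, because the normal alanine curve is your most informative result. Some sites survive losing a ligand, but a modelled loop can easily put the wrong residue beside zinc. Cysteine can make a contact that aspartate never made, so its shift does not restore your assignment. Then proceed as follows.

1. List the other candidates near the histidines in models of each conformation, noting their domains and access to water. Mutate them to alanine.

2. Seek a zinc-bound structure of your transporter or a close relative, and measure every candidate's distance to the metal. Even one experimental conformation outweighs a modelled loop.

3. Complete the series wherever alanine is silent. Lysine probes repulsion, though it can act remotely or swing into solvent. Glutamate tests whether an aspartate can be lengthened. Histidine is bulky and may prevent surface expression. Interpret only mutants with adequate surface levels and uptake.

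4. Titrate zinc from submicromolar to millimolar concentrations. Run wild type alongside, with one essential histidine mutant to show background inhibition.

5. Compare a one-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). Here v/v0 is uptake relative to no zinc, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Report K1 and f, since inhibition can deepen while potency falls. If one component suffices, use the histidine control to distinguish a lost site from complete inhibition through it.

6. Repeat the simulation without zinc restraints. Your present run was forced to keep the site, and even unrestrained stability would not prove coordination.

For now, write that the aspartate side chain is dispensable for inhibition and its contact is uncertain. Labs have had mixed results with such sites, so let the new mutants and structural distances test my suspicion too.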